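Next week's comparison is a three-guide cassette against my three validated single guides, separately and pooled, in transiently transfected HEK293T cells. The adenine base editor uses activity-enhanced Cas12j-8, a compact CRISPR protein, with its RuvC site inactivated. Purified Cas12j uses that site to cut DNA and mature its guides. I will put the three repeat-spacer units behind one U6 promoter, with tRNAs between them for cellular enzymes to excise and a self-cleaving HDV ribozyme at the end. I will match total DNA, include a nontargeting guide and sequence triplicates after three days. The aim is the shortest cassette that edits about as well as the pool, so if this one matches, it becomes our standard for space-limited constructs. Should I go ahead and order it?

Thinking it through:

Inactivating RuvC should remove the editor's own guide maturation, so supplying tRNAs is reasonable. RNase P and RNase Z cut at their boundaries independently of Cas12j, and the ribozyme defines the final end. Guides late in the transcript could be less abundant, but sequencing each target against its single guide and the pool would expose that weakness.

Matching total DNA does not exactly match guide dose, since each cassette plasmid carries all three guides while each pooled plasmid carries one. Extra copies could offset imperfect processing. That would matter for a mechanistic claim, but it is a legitimate advantage in a practical comparison. Sequencing errors and guide-independent deamination are also unlikely to create a false match, because the nontargeting sample measures both.

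The harder question is whether a match would mean that the tRNAs contributed anything. The requirement for RuvC describes purified protein, whereas cells contain many ribonucleases. Cas12j could bind and protect each repeat and its adjacent spacer while those enzymes cut exposed RNA. It might also use an incompletely trimmed guide, since base editing needs only target binding and strand opening. Either route would let a plain array edit well, and the proposed cassette would look just as successful with unnecessary tRNAs as with essential ones.

That distinction bears directly on the aim. Each tRNA adds roughly 70 to 75 bases, more than a whole repeat-spacer unit, so two cost about 150 bases. Whether a plain array will work is uncertain, but the present comparison certainly cannot tell, and it risks fixing that extra length into every future construct.

Order the cassette together with a version lacking the tRNAs, keeping the promoter, guide order and ribozyme identical, and test both in the same transfection. If the shorter one edits about as well as the pool at all three sites, make it the standard. Adopt the tRNA version only if it matches the pool where the plain array falls short.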